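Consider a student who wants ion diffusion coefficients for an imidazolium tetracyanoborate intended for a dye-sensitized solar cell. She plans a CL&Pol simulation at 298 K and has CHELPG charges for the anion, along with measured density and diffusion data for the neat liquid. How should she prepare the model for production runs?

Simulated diffusion can depend strongly on anion charges. In polarizable phosphonium tetracyanoborates at 298 K, CHELPG gives aggregation-prone anions and severalfold slow diffusion despite correct cation rankings.

What fixes those liquids? Atomic dipole moment corrected Hirshfeld (ADCH) anion charges, with only cation–anion Lennard-Jones well depths scaled, restore agreement with experiment.

Does that carry over to imidazolium? That isn't established, so she should run both charge sets with everything else identical. A severalfold diffusion gap shows that the choice matters.

Which set should she adopt? She should take whichever better reproduces her measured density and diffusion.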